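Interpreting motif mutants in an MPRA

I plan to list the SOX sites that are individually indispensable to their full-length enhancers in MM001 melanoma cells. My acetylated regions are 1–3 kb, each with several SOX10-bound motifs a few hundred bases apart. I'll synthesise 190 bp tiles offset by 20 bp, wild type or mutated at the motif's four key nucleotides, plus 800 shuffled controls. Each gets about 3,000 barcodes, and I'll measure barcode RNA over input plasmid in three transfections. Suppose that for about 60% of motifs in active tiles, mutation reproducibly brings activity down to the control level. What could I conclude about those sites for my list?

If this list turned out wrong despite clean controls, where would I look? I can imagine someone mutating a listed site in its full enhancer and finding that most of the activity remains. The shuffled sequences would have defined background correctly, and the barcodes and transfections would have agreed. None of them tests the step where a 1–3 kb region was cut down to 190 bp.

With motifs a few hundred bases apart, most tiles contain just one SOX10-bound site, or one dimeric pair. Mutating it removes the tile's only SOX input, whereas the same mutation in the full enhancer leaves several others. A redundant site and an indispensable site could therefore both fall to background. The 20 bp offsets don't help, because every overlapping tile lacks the distant neighbours.

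How much compensation would it take to matter? The remaining sites would only need to sustain substantial activity, and even simple additivity would do that. As a rough illustration, losing one of four equal contributors leaves 75% of the enhancer's output, although its tile loses everything. Some enhancers may depend on one dominant site or on strict cooperation, but these regions are known to have several occupied sites, so I expect partial or small effects to be common. If two separate tiles from one region are each active, that already shows that neither site needs the other to drive transcription.

I would conclude that about 60% of motifs in active tiles are required for those fragments' reporter activity in MM001. I would list them as candidates, since neither their individual indispensability nor the 60% figure carries over to full enhancers. To make the intended list, I would test full-length reporters with each site mutated singly, alongside wild-type and combined mutants, then edit key sites in the genome if the claim concerns the native locus.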